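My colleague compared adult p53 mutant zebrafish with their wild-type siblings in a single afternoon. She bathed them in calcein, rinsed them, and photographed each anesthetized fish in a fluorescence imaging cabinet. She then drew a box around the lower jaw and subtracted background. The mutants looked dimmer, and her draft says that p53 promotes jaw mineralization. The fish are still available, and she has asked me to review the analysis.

The conclusion does not yet follow, because the cabinet adds skin fluorescence to bone fluorescence. Calcein enters the dead, keratinized caps of the jaw's breeding tubercles, and loss of p53 reduces those tubercles. Mutants could therefore look dimmer with entirely normal bone. Imaging only once offers no protection either: shed caps take their signal with them within a day, and staining resumes 7–14 days later. Background subtraction addresses neither effect.

She should map the tubercles by reflected light and fluorescence in both sexes, then collect confocal stacks from the skin into the dentary. Orthogonal views will let her mask the epidermis, with its hollow cones, before projecting.

Without a confocal, she should use a stereomicroscope and measure the same anatomical patch in both genotypes, clear of all tubercle sites and their glow. Uptake is the change on staining in (mean bone − mean background) / mean fluorescent reference.

These corrections rest on anatomy, so any remaining genotype difference needs confirmation by micro-CT or histology.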